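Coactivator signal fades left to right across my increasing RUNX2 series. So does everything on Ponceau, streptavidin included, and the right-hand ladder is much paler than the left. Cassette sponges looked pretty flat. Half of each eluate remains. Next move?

This looks like uneven transfer from those flat sponges, since RUNX2 cannot make the ladder fade. Replace them before using the remaining eluate.

Test the setup with equal amounts of spare extract across a gel and the same ladder volume at both ends. Use fresh buffer, roll out bubbles and make sure the cassette closes snugly. Extra filter paper will do if you have no new sponges. If Ponceau still fades across the membrane, try another cassette and check the electrodes and buffer level. If you kept the original gel, Coomassie staining may show more protein left on the right.

Once transfer is even, run the remaining eluates in shuffled order, with identical input samples at both edges. Check Ponceau before blocking, then probe for the coactivator and RUNX2. Don't try to rescue the first blot by normalizing it.

If coactivator still falls with RUNX2 dose while streptavidin is even, excess RUNX2 may be competing for it. Next time use the lowest dose giving near-maximal recovery, since washing the loaded beads more thoroughly before adding extract may not be enough on its own.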